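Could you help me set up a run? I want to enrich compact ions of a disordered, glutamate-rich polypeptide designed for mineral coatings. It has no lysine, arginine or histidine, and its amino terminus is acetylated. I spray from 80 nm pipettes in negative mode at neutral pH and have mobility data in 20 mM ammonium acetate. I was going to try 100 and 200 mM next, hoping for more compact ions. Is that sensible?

A hasty answer would tell you to keep the salt low, and could cost you compact ions. That advice applies when attraction between oppositely charged regions holds a disordered chain together, because screening then opens it. Your chain has no positive groups. Its charges repel one another, so screening should, if anything, let it contract. Go ahead with 100 and 200 mM, keeping emitter size and gentle source settings fixed. Sum the area-normalised cross section distributions, weighted by each charge state's intensity share, and choose the buffer with the largest reproducible compact fraction.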